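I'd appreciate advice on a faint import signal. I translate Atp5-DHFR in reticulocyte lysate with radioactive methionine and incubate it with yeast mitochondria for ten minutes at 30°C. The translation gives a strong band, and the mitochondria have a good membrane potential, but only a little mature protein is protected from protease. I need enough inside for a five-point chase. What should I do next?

Most people would first precipitate the precursor and unfold it in urea, and that is a sound choice here. The treatment can backfire with strong presequences such as Oxa1 or Su9, which probably depend on targeting factors from the lysate. Yours is the weak Atp5 presequence, for which denaturation improves import of the DHFR fusion.

1. Precipitate the translation with ammonium sulfate, remove the supernatant thoroughly and dissolve the pellet in 8 M urea.
2. Warm 50 µg of mitochondria in import buffer with 2 mM ATP and 2 mM NADH for ten minutes at 30°C.
3. Add the denatured protein last, diluting it about fiftyfold, and mix promptly.
4. End your pulse with a tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. Digest a sample with 100 µg/ml proteinase K for 30 minutes on ice, alongside a control without membrane potential.

Compare the protected mature band with that from an equivalent amount of untreated translation to confirm that the gain outweighs pellet losses. Then scale up for your chase.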